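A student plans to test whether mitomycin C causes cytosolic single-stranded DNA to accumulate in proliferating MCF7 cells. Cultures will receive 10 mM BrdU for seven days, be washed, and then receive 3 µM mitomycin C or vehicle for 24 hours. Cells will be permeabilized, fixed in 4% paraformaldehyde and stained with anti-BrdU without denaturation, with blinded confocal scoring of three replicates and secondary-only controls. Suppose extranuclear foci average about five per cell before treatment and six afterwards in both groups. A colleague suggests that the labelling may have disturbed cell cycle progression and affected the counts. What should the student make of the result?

Let's suppose mitomycin C really does generate cytosolic single-stranded DNA, and ask how we could miss it with clean controls. Secondary-only staining checks antibody background, and vehicle checks the drug addition, but neither tells us whether the labelled cells were still dividing.

That takes us back to the BrdU. We would normally label at around 10 µM, so 10 mM is roughly a thousandfold higher, and it lasts a week. At that dose we should expect badly disturbed nucleotide pools, DNA damage, and extensive arrest or death. Mitomycin crosslinks are converted into single-stranded intermediates largely when replication forks meet them, so arrested survivors would respond weakly. Both groups could then show the same few foci from BrdU damage or mitochondrial DNA, just as we see.

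We could also lose soluble fragments by permeabilizing before fixation. That loss could be substantial with detergent extraction, although we lack the conditions to size it.

So the colleague is very probably right, and five rising to six in both groups tells us little about proliferating cells. We should check whether “mM” was a transcription error, then repeat with about 10 µM for one to two cell cycles, confirm growth and EdU incorporation against unlabelled cells, and fix before permeabilizing.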